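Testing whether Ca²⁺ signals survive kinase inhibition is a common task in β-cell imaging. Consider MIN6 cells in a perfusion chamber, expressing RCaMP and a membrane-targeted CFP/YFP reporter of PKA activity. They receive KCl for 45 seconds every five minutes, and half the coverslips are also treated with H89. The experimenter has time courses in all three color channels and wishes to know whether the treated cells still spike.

An indicator is most informative near its dissociation constant. For early RCaMPs this is about 1 μM, so a rise of a hundred nanomolar from rest barely changes the signal. Under H89, the red trace may therefore remain flat although spikes continue. YC-Nano50, half occupied near 50 nM, responds strongly in this range.

Because YC-Nano50 itself contains CFP and YFP, express it with RCaMP on parallel coverslips lacking the PKA reporter. Deliver the same pulse train with and without H89, including the drug in every treated solution from before the first pulse. Express the background-corrected yellow/cyan ratio and red intensity relative to baseline. Both should follow each control pulse. Define a spike as a reversible YC-Nano50 rise that coincides with KCl and exceeds the response to switching buffer alone.

A response confined to YC-Nano50 indicates spikes that RCaMP misses. Silence in both is interpretable only if YC-Nano50 is unsaturated at rest. Affinity is the likely explanation for a discrepancy, but uncalibrated traces neither measure spike size nor exclude direct drug interference with RCaMP.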